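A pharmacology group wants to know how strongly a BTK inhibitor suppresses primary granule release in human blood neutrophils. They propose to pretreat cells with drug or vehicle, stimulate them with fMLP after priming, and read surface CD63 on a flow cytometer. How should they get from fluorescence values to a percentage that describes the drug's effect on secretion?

Take two measurements from every well, CD63 on the cells and myeloperoxidase (MPO) in the supernatant, and include unstimulated wells for both drug and vehicle. The reasons follow from how the signal is built.

Write stimulated fluorescence as S = B + D, where B is the resting level and D is the increase. Comparing S between treatments mixes changes in B with changes in D. In mouse HoxB8-derived neutrophils, deleting BTK lowers B. Whether a drug does so in human cells is an open question, so measure B under each treatment.

The fold rise is S/B = 1 + D/B. Halving both D and B leaves it unchanged, so report D = S − B as well. If B shifts, stain permeabilized cells for total CD63. Provided vehicle cells read well above background, an equal or higher total with drug excludes a lack of protein.

Next, D counts CD63 regardless of how it reached the surface. Other vesicles carry it too, and they might keep moving when granules stop. In the mouse cells, the Yersinia effector YopH blocks MPO release yet leaves around half the CD63-positive cells, although those readouts were not matched for wells or bacterial dose. D therefore needs checking against cargo, and sharing wells ensures equal exposure.

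Since the readouts have different units, scale each to its own control:

Percent inhibition = 100 × (1 − D with drug / D with vehicle).

Calculate this for CD63 and MPO at a few drug concentrations in three independent experiments. MPO is not known to rank treatments better, and a small MPO rise could obscure residual secretion. Where the percentages agree, use CD63. Where they separate beyond experimental scatter, confirm with elastase and quote the inhibition of cargo release.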